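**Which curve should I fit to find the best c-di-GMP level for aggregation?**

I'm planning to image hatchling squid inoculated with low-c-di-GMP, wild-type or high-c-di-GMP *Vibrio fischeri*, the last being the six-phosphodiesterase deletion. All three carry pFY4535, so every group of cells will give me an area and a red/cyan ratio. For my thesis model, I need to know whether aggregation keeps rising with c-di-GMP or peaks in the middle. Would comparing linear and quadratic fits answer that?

Get your areas from separate squid inoculated with GFP-only strains before you fit anything. With pFY4535, your high strain forms small, diffuse groups in the mucus. With constitutive GFP, it forms aggregates larger than the low strain's. Your design would drag down the high end of the curve, and a quadratic could then find an optimum created by the construct.

Put pVSV102 alone into each strain, match the inocula, and record aggregate areas and counts at 3 hours. Keep the zeros, and treat each animal as a replicate.

Your horizontal axis needs changing too. Leave out the high strain's host ratio, because those abnormal groups may not represent its normal aggregates. The sensor does distinguish low from wild type in squid, and you can interpret those readings where the aggregates match their GFP counterparts. To order all three, read the sensor in resuspended cultures or seawater.

That gives you ranked strains, so replace the curve with a comparison of three ordered groups. Put a peak in your model only if the GFP-labeled wild type clearly out-aggregates both GFP-labeled mutants.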